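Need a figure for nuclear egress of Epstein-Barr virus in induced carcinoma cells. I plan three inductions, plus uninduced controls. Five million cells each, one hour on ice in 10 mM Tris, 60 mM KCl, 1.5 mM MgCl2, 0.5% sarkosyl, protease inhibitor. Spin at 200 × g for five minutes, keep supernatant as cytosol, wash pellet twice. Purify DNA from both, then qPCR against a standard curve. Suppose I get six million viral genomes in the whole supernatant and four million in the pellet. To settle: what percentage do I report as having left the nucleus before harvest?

The arithmetic gives 6/(6 + 4) = 60%, but that measures egress only if nuclei stay intact during lysis. Would they survive this buffer? Sarkosyl is a strong anionic detergent. At 0.5% it dissolves the nuclear envelope and strips proteins from chromatin, and an hour on ice is ample. Nuclear capsids and replicated viral DNA will spill out, and 200 × g will not pellet free capsids. The pellet will mostly reflect what gets trapped in viscous chromatin and debris.

Even with no egress, I could find most genomes in the supernatant. Three inductions would repeat the artefact, and uninduced cells cannot correct for it because they lack the large pool of replicated DNA.

Instead, lyse for about five minutes in 0.1% NP-40, check nuclei by microscopy, and spin at roughly 500–1,000 × g. Confirm that histone H3 and a host nuclear gene stay in the pellet and tubulin does not. Count DNase-resistant genomes in the medium too, since those also left the nucleus.

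Report no egress percentage from this preparation, and repeat without sarkosyl.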